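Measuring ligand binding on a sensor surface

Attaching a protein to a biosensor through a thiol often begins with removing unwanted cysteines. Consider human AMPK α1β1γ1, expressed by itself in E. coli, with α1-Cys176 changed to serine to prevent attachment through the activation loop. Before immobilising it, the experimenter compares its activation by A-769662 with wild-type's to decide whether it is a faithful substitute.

This check can reject a sound protein. Wild-type leaves the bacteria with roughly half its β1-Ser108 autophosphorylated, which stabilises the drug pocket. C176S apparently leaves with none, so it should respond weakly even when properly folded. As the evidence is narrow, confirm the difference by blotting for pSer108 and total β1.

Test function with A-769662 and AMP together, which should activate the unphosphorylated mutant. Then incubate both proteins with CaMKK2 and MgATP until Thr172 and Ser108 phosphorylation level off. Only after matching them should activation or binding be compared.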